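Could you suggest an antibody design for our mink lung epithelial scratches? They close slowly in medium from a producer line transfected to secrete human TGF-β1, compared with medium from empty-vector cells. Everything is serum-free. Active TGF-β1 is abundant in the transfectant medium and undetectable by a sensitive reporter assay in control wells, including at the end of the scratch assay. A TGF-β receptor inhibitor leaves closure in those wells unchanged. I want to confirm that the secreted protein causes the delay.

Go ahead with a single saturating dose of anti-TGF-β1. Careful partial neutralization matters when baseline amounts of a factor support migration, since removing all of it would keep cells slow. Your control wells have no detectable active factor and are indifferent to receptor inhibition, so there is no supporting signal to lose.

Verify complete blockade with your reporter, then compare antibody with equal isotype IgG in both media, using independent preparations. Recovery toward the empty-vector isotype wells implicates TGF-β1. Any delay remaining under verified blockade points to something else in the medium.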